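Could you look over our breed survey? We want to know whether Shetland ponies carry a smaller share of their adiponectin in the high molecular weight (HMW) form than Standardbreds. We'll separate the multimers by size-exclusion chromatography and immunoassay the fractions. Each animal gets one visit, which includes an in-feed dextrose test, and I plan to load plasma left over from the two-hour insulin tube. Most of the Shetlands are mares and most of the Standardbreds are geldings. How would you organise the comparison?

The usual approach is to trust identical timing to make the groups comparable, but that fails when they respond differently to the meal. Dextrose feeding raises HMW adiponectin, often by 20–50% at two hours, while the total stays roughly level. Your column would therefore receive plasma with an inflated HMW share. Increases tend to be greater in ponies and mares, so a real deficit in your Shetlands could shrink or disappear.

I would remove hay and concentrates at least three hours ahead and bleed each animal just before it gets the bucket. Use that plasma for both chromatography and total adiponectin, calculate HMW divided by total, and compare breeds with sex taken into account. Keep the later tube for insulin and glucose.

Adjusting post-meal shares for insulin or glucose is unlikely to help, because neither response is a useful predictor of the rise. To see the bias in your animals, run both tubes from a subset, subtract pre-meal from two-hour values, and apply a Wilcoxon signed-rank test.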